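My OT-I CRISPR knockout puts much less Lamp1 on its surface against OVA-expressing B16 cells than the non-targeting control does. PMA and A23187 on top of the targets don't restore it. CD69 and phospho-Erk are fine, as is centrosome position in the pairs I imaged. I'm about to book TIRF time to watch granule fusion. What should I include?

Hold the booking until you have tested attachment. Talin loss gives this same picture, because the drugs skip TCR signalling while target-driven secretion still relies on integrins. Your images selected the cells that stuck.

Repeat the assay for 90 minutes, adding unstimulated and drugs-only wells. For each genotype, work out how far drugs plus B16 exceeds drugs alone. If the knockout loses just that gain, pursue contact. If it also loses a drugs-only response that is clear in controls, secretion becomes a stronger suspect. Experience elsewhere is mixed, so confirm that your controls show the gain.

Include anti-LFA-1 at 10 µg/mL and an isotype, but stain for ICAM-1 too. B16 cells often have little, so ineffective blockade would not acquit other integrins.

Alongside, spin differently dyed T cells and targets together (1:1, 100 × g), incubate, fix in 2% paraformaldehyde, and score double positives over all T cells. Follow poor pairing with peptide-MHC beads with or without co-coated ICAM-1, then adhesion and tension-probe assays. Book TIRF if contact holds up.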